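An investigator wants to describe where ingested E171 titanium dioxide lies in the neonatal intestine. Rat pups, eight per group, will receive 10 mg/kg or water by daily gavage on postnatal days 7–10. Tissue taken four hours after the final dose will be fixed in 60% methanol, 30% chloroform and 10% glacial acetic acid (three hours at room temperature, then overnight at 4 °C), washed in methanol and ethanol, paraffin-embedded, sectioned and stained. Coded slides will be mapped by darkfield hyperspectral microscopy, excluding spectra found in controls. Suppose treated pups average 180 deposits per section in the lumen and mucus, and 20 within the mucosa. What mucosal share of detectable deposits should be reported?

I start with 20 mucosal deposits out of 200 in total, and then ask whether processing could have changed either count before the slide was read.

My first concern is loss from the lumen. Aqueous fixation can strip away mucus and its contents, which would shrink the denominator and inflate the mucosal share. But this mixture is methacarn, a water-free fixative suited to keeping mucus in place, and the alcohol washes maintain that protection until embedding. Titanium dioxide will not dissolve in these solvents or in acetic acid. Some loose material could still escape, but for the true share to be 5%, more than half of the luminal deposits would have to disappear. I have no particular reason to expect that with this preparation.

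Next I wonder whether the microtome could drag hard particles from the lumen onto the tissue. Moving about ten per section would account for half the mucosal count, so this deserves a look. However, the particles are mostly submicron and held in embedded material, so I would expect occasional displacement rather than wholesale transfer. Displaced deposits would also tend to lie along knife marks or above the tissue's focal plane, where they can be recognised.

Finally, tissue and stain can scatter light and mimic particles. Excluding spectra found in identically processed controls addresses this directly. It may sacrifice some faint real signals, but the question is already limited to detectable deposits.

I would report a mucosal share of 10%, calculated as 20/(180 + 20), with the other 90% in the lumen and mucus, four hours after the final dose. I would describe it as a share of detectable deposits in the sampled sections, since deposits vary in size and their counts do not give titanium mass or the fraction of the dose absorbed.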